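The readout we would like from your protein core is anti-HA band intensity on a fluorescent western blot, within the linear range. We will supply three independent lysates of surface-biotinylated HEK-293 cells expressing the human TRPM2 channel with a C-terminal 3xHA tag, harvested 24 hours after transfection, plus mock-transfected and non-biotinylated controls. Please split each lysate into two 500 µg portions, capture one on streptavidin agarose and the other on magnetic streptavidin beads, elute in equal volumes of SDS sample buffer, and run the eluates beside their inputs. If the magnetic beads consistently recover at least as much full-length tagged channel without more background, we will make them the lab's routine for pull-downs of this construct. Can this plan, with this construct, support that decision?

The decision requires that any difference in anti-HA signal between paired eluates reflect how the two bead types perform in use.

The construct could have effects of its own. TRPM2 is an oxidant-activated, calcium-permeable channel whose overexpression can stress cells, and the HA epitope contains a DVPD sequence that caspases can cut. Dying cells could therefore lose tag or admit biotin reagent to intracellular channel. The C-terminal tag might also alter gating or trafficking. These effects would matter when measuring true surface abundance, but all arise before the lysate is split, so both bead types receive the same material. Tagged fragments can be distinguished from the roughly 175 kDa full-length channel by size.

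Streptavidin also captures other labelled surface proteins and endogenous biotinylated enzymes. These compete for binding sites, and the two matrices may differ in capacity. However, the same competition will occur in routine 500 µg pull-downs, so it belongs in the comparison.

The matrices themselves can adsorb a large membrane protein without biotin, making a stickier bead appear more efficient. The non-biotinylated control on each bead type reveals this directly, while the mock control reveals antibody cross-reactivity and bead-derived fluorescence.

SDS sample buffer releases streptavidin subunits along with the channel, but these run far below TRPM2. Heating can aggregate the channel, and agarose retains more liquid than magnetic beads, so equal buffer volumes need not release equal fractions of the bound protein. Such losses are part of each method's practical yield, which is the quantity being compared.

Finally, transfection and labelling efficiency will vary between preparations. Pairing within each lysate cancels that variation, and detection within the linear range makes the paired ratios meaningful. Three independent lysates cannot establish close statistical equivalence, but a consistent result is adequate for choosing a routine reagent.

The plan can support the decision with this construct, and the comparison should proceed as proposed.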